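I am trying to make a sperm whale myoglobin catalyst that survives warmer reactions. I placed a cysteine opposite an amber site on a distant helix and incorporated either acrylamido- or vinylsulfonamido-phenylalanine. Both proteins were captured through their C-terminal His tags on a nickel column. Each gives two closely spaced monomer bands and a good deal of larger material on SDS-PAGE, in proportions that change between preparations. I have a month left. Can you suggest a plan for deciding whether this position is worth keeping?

Make the decision on protein that has never carried a tag. With either of your electrophiles, the His tag and nickel route can yield variable amounts of linked chains at a perfectly useful position. The mechanism is unsettled and the support is only qualitative, so keep some old material for comparison.

**Change the gene first.** Add a TAA stop immediately before the tag, leave both staple positions alone, and express again. This is the step that matters most, since cutting off the tag later will not separate chains that have already joined.

**Purify by cation exchange.** Prepare a cleared lysate in pH 6.0 buffer containing 20 mM potassium phosphate and 10 mM NaCl. The low pH should also restrain the thiol. Bind to SP Sepharose Fast Flow and raise NaCl linearly to 500 mM in the same buffer, taking 60 minutes at 1 mL/min. Leave fractions containing truncated products out of the pool.

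**Let the reaction finish.** Concentrate with a 10 kDa membrane, hold overnight at about pH 8.5, and exchange into 50 mM potassium phosphate at pH 7.0. Set aside a gel sample, then use Superdex 75 in that buffer if any dimer needs removing.

**Measure closure.** Quantify the gel bands against the unstapled parent. Your doublet probably represents open protein and a faster, stapled form. Neither of your staples changes the mass, so add iodoacetamide before mass spectrometry and look for the 57 Da gain that marks unreacted cysteine.

**Then decide.** If the protein is monomeric but partly open, try chloroacetamido-phenylalanine at the same position, where a 36 Da loss confirms closure. Vinylsulfonamide can stall around halfway even at a good site, and chloroacetamide may also stabilize more. Keep the position if the melting temperature rises, the heme stays bound and catalysis remains adequate. Test that last point directly, because a staple can lower activity as much as tenfold.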